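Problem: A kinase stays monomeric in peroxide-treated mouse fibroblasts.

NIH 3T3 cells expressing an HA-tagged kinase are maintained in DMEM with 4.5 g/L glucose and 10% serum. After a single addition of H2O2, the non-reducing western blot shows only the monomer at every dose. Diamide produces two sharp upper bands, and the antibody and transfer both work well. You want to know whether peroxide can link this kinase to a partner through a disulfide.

Check the growth medium first. Abundant glucose can hide peroxide-induced disulfides, probably by supplying the NADPH that thioredoxin and glutathione systems use to remove them. Moving cells into PBS just for the exposure is unlikely to help, so change how they are grown.

1. Grow the cells in DMEM with 1 g/L glucose (5.6 mM), 10% fetal bovine serum and 2 mM glutamine, and give the H2O2 in low-glucose medium too. This is the most important change. The adaptation time is not established, so try both overnight and several days.
2. Keep parallel cultures at 4.5 g/L. Include untreated dishes in both media to reveal any oxidation from glucose limitation alone.
3. Titrate H2O2 and harvest early, beginning around 15 minutes, because complexes can disappear within an hour. Retain diamide as the positive control, starting near 200 µM.
4. Before lysis, block free thiols with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C. Add 100 mM iodoacetamide to the lysis buffer.
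5. Immunoprecipitate the kinase, since only a small fraction may be oxidized. Run each sample with and without reductant, and look for discrete upper bands that collapse to monomer on reduction.

If only diamide works, confirm that peroxide reached the cells, for example by blotting for CHK2 phosphorylation. Then try continuous peroxide generation with glucose oxidase, which may give a faint signal, or inhibit thioredoxin reductase with auranofin, which may give a different band pattern.

The evidence for the glucose effect is limited to overexpressed, tagged p53 in HEK293T cells, and the NADPH explanation has not been tested directly. Some proteins, including 2-Cys peroxiredoxins and FOXO factors, form disulfides readily in high glucose. Let the paired cultures show how your kinase behaves, and report the glucose concentration with the result.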